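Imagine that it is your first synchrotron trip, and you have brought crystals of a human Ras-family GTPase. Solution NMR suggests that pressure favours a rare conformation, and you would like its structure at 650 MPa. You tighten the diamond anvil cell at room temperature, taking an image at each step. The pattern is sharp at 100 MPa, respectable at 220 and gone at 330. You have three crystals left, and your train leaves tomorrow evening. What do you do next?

You load another stabilized crystal, take it to about 220 MPa and go to bed. Leave it for twelve to sixteen hours. We pick two-thirds of the pressure that killed the pattern, making sure that cell volume is still dropping along a straight line. Take that threshold from the crystal, because packing shifts the equilibrium you saw by NMR.

Why wait so early? We think the lattice needs a long time to change cooperatively. Hurry it, and neighbours adopt different shapes, so the repeating order disappears. Your instinct is to wait at the transition or at the destination, but by then the damage may be done. You could go home believing that your crystals tolerate only half the pressure they really can.

Tomorrow, even if the spots look tired, check the pressure, work up to 650 MPa and collect when the readings settle. A break in the volume curve, possibly upward, signals the transition.

Experience with this recipe is slim. If it fails, test a longer rest or another resting pressure on a new crystal.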